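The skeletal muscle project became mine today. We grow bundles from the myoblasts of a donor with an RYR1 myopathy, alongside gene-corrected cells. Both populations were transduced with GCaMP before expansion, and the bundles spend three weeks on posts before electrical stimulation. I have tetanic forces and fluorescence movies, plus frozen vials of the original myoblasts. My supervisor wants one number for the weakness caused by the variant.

Every bundle has lived with an added Ca²⁺ buffer. GCaMP might protect the diseased muscle while weakening the corrected muscle, so sharing it doesn't guarantee a fair comparison. I can't assume this cardiac effect carries over, but I can test it.

I'll thaw the originals and grow untransduced, empty-vector and GCaMP bundles of both genotypes in independent batches. My number will be 1 − (mean mutant force / mean corrected force) in untransduced bundles. A higher force ratio with GCaMP than with empty vector would indicate masking. Meanwhile, I'll flag our existing deficit as possibly too small.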